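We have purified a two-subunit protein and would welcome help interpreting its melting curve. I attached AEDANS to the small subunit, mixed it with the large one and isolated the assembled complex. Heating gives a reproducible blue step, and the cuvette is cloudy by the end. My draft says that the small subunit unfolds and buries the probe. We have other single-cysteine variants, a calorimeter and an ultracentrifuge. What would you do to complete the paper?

Hold that sentence until you have measured the labelled small subunit by itself. A released subunit can give bluer emission than a bound one, as myosin essential light chain can by several nanometres. The evidence for that direction is narrow, so your own spectra must decide.

1. Compare free and assembled labelled subunit, unheated and in identical buffer. This is the most important measurement. A bluer free form means that simple release could give your step, whereas identical spectra mean that release alone cannot.
2. With excitation at 365 nm, track L = I450/I535. Scale it from zero to one and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)], where T0.5 gives the midpoint and d the width.
3. Put the free subunit through the same ramp. A flat L suggests that the transition needs the complex.
4. Label variants close to and distant from the interface. Similar transitions favour wholesale release or unfolding over one broken contact.
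5. Add αB-crystallin at equal mass. If clouding is postponed while the dye step stays in place, aggregation is unlikely to cause it.
6. Take samples along a ramp, cool them and centrifuge for 20 minutes at 140,000 g. Run the supernatants on a gel. Small subunit remaining after the large one has pelleted supports release. Recovering only about half is no objection, since aggregates may trap some.
7. Compare the midpoint with calorimetry and tryptophan I320/I365, which reports on the domains containing tryptophan. Leave crystallin out of the tryptophan runs because it has its own. Keep one heating rate, such as 1°C/min, since irreversible transitions move with rate.

If everything agrees, write that the subunit probably dissociates as the corresponding domain unfolds. You will not know which happens first, and pelleting cannot time release precisely because it requires aggregation. The dye may also miss transitions that calorimetry detects.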